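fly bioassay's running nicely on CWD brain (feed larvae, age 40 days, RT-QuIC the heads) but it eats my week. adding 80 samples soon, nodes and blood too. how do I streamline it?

I'd screen all 80 samples by direct RT-QuIC first and use flies only where you need evidence of infectivity, including informative negatives. Nodes usually test well directly, while blood needs enrichment, such as iron oxide bead capture. If everything must go through flies, run four staggered batches of 20, each with positive brain and tissue-matched negative controls.

Pilot nodes and blood from a few known positive and negative deer before committing the rest. Nodes will probably transfer more easily. Blood needs a different readout, because it can impair PrP flies while their heads stay RT-QuIC negative. Score climbing weekly and deaths at each flip, including known infected blood. Faster decline than with uninfected blood, in PrP flies but not driver-matched non-PrP flies, is a presumptive positive. There's no validated cutoff, so set yours and the follow-up period in the pilot, and confirm positives in donor material.

Flipping is probably your biggest time sink. Aliquot inocula and print barcoded labels in advance, seed vials from one timed egg collection, and keep about three vials of 20 to 25 adults per sample on a fixed Monday, Wednesday and Friday schedule. For brain and nodes, keeping only males stops larvae churning the food and may let you flip twice weekly, provided they match your current results. For blood, use three vials of 15 mated females per genotype, and film several climbing at once.

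At harvest, freeze the brain and node flies at minus 80 and process them in bulk. Snap freezing and vortexing in cryogenic tubes knocks the heads off, and you can separate them through chilled disposable mesh, fresh for each sample because prions stick to steel. Homogenise one pool per vial in sealed tubes in a bead mill, at your current ratio of heads to buffer, and keep a spare aliquot.

For RT-QuIC, use the single best dilution from your pilot in quadruplicate, loaded by multichannel. That fits seven samples with three pools each, plus 12 control wells, on a plate. Script the calls and run dilution series only on ambiguous samples or those needing a titre. Book the reader now, allowing up to 12 plates, fewer once you subtract the blood groups.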